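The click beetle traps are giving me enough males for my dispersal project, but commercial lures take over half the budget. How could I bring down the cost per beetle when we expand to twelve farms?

At twelve farms, the biggest saving is usually to buy the pheromone compounds in bulk and load your own dispensers, since the chemical is often a small part of a lure's price. This works best for species with simple, published blends, including several Agriotes. Get a quote first, and ask your present supplier for a bulk research price to compare it with.

For homemade lures, follow the published dose and dispenser for your species, as loadings vary widely. Agriotes lures commonly hold tens of milligrams or more in a closed polyethylene vial. Ask for a purity analysis, make one batch for all farms, and freeze the lures in sealed foil bags. Before switching, compare them with commercial lures and blanks in five or six blocks for two or three weeks, with traps at least 20 m apart.

You can also get more beetles from each lure:

- Replace lures only when they fade. Some last most of a flight season, which you can check by running aged ones beside fresh ones.
- Concentrate on peak activity. Keep one or two sentinel traps per farm and put out the rest when catches rise.
- Move collecting traps to the best spots, often grassy margins or old pasture, and spread them out so they don't compete.
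- Empty traps every two or three days and add shade and damp grass if you need live males, because escapes and deaths raise the cost per usable beetle.

If the compounds need custom synthesis, share an order with another group, or stay with commercial lures and rely on the savings above. For Agriotes, small piles of cut grass on bare soil also collect adults cheaply early in the season, though you will need to sex them.

Keep lure type, age and spacing identical in any traps that measure recapture, or lure differences will look like dispersal differences. Include your labour when comparing cost per beetle.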